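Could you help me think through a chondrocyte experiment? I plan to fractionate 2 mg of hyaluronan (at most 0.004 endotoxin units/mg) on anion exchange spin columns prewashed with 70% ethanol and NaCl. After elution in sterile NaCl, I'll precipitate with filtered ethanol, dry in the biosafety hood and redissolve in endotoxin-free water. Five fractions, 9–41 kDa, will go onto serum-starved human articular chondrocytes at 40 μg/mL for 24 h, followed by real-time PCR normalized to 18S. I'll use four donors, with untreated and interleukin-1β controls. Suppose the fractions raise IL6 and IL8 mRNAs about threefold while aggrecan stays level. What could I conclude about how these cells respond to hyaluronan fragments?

The alternative explanation to weigh first is endotoxin, since it induces both IL6 and IL8 and binds anion exchangers. Your starting material can't supply enough. The whole 2 mg contains at most 0.008 EU, and your dose gives 0.00016 EU/mL. Even if it all collected in one fraction, it would be negligible.

Could handling add enough? Ethanol washing and sterility don't guarantee freedom from endotoxin, but chondrocytes have little membrane CD14, and starvation removes most of the soluble CD14 and LPS-binding protein that help cells detect traces. As a rough estimate, they would need around 1 ng/mL, or 10 EU/mL. A fraction of about 400 μg makes 10 mL of treatment medium, so each would have to pick up roughly 100 EU, or 10 EU if the cells were ten times more sensitive. That is unlikely with prewashed columns, small volumes of clean reagents and endotoxin-free water. An endotoxin assay on the finished fractions would document this cheaply.

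Salt and ethanol carryover should also be too small to matter. Most NaCl stays in the precipitation supernatant, the remainder is heavily diluted in medium, and drying removes the ethanol.

If the rise holds across your four donors, you could reasonably conclude that 9–41 kDa hyaluronan at 40 μg/mL modestly increases inflammatory gene expression in serum-starved chondrocytes, without changing aggrecan mRNA at 24 hours. I would report it beside the interleukin-1β response, which will probably be orders of magnitude larger, and describe the fragments as a weak stimulus. The result wouldn't establish cytokine secretion or a particular receptor, and steady aggrecan mRNA doesn't tell you whether matrix is being degraded. To say the effect is specific to fragments, you would need high molecular weight hyaluronan alongside at the same mass concentration.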